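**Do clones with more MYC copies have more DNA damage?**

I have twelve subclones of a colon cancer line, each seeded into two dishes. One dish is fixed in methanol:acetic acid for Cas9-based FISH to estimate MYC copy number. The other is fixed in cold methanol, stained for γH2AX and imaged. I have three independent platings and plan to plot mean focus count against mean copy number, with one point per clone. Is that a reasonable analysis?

**Best answer:** Count the γH2AX foci with one consistent segmentation rule across all clones, then make the plot you describe. Average within each plating first, show the spread between platings, and treat the clone as the unit for your correlation.

Combining these assays causes trouble when the cells to be immunostained meet methanol:acetic acid before their antibodies. The acid extracts histones and removes much of the γH2AX signal. Anyone needing both readouts in the same nucleus should fix in methanol and finish primary and secondary staining before the acid. Counts then hold up without a crosslinker, although contrast and measured colocalization may drop. Labs have had mixed results with that order, so it needs checking against a methanol-only sample.

Your γH2AX dishes never encounter acid, and your FISH dishes only have to report on DNA. A comparison of clone averages does not require both signals in one cell. Keep both protocols as they are, and include your usual damage-positive and secondary-only controls. Any correlation will describe differences between clones and will not establish causation.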